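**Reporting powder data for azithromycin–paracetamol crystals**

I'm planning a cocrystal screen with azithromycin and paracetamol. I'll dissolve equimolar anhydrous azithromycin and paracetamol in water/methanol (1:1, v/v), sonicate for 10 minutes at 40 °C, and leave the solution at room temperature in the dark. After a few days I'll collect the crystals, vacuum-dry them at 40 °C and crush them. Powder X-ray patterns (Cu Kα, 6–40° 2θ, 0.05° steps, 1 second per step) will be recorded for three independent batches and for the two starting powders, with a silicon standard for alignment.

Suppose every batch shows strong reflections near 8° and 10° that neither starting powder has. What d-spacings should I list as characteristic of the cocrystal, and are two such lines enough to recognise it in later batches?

You start with anhydrous azithromycin but crystallise it from 50% water, conditions in which it readily forms its dihydrate or a related solvated form. The dihydrate has strong reflections near 8° and 10°, and vacuum drying at 40 °C cannot be relied on to restore the starting form. Poorly soluble azithromycin could simply crystallise alone, leaving much of the paracetamol dissolved. That would give new lines in all three batches without any cocrystal.

The reflections correspond to roughly 11.0 and 8.8 Å, but you should not list them as characteristic of a cocrystal, and these two lines cannot identify one in later batches.

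Put each compound separately through the same crystallisation, drying and crushing, then compare the full patterns with your product and an azithromycin dihydrate reference. If reflections remain unexplained, check the washed crystals for stoichiometric paracetamol by solution NMR or HPLC, and ideally obtain a single-crystal structure. Only then choose several lines unique to that phase for routine identification.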